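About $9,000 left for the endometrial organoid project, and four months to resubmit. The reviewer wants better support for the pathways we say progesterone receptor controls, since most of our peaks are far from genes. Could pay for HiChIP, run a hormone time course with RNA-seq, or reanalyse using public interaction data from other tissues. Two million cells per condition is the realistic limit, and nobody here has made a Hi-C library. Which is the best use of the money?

Spend it on the RNA-seq time course. The reviewer wants evidence that the receptor controls those pathways, and hormone-responsive expression supports that more directly than contacts do. HiChIP on two million cells is possible, but a first attempt could easily consume the budget and the four months while yielding few usable loops.

I would prime with estradiol as in your existing experiments (typically 10 nM), then add your progestin (typically 1 µM progesterone or MPA) and collect at about 4, 24 and 72 hours with time-matched vehicle controls. Three donor lines gives 18 libraries. Adding hormone plus 1 µM mifepristone, and mifepristone alone, at 24 hours brings it to 24. At 25 to 30 million reads each, expect roughly $5,000 to $7,000, though get a quote now. Progesterone is the cleaner agonist, since MPA and mifepristone both also act on the glucocorticoid receptor. Keep any cAMP identical across arms, and confirm induction of targets such as HSD17B2 or PAEP by qPCR before submitting. Aim to send RNA by week six.

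Include donor in the model, then test whether your claimed pathways respond and whether the antagonist blocks that response. To connect this to the distal peaks, ask whether early responders have more binding within 100 kb than expression-matched unresponsive genes. BETA offers a similar test with distance weighting.

Do the public data reanalysis as well, since it costs only time. Human enhancer-gene links pooled across tissues usually suffice for pathway testing. Assign peaks within 5 kb of a TSS directly, use links for distal peaks that have them, and give the rest their nearest gene, because the catalogues are incomplete and dropping unlinked peaks loses real signal. Test with Poly-Enrich, which adjusts for each gene's assigned length. For claims about individual enhancers, favour endometrial data, and treat contacts from other tissues as supporting evidence because enhancer wiring varies. Showing that the pathways hold under nearest-gene, GREAT and this combined assignment answers much of the criticism.

HiChIP becomes the better choice only if the reviewer explicitly demands contacts, or you already have good expression data and need to support particular enhancer-gene links. In that case, outsource H3K27ac HiChIP to a provider with low-input experience. If lentiviral delivery already works in your organoids, CRISPRi of two or three key enhancers would be a strong use of any remaining money.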